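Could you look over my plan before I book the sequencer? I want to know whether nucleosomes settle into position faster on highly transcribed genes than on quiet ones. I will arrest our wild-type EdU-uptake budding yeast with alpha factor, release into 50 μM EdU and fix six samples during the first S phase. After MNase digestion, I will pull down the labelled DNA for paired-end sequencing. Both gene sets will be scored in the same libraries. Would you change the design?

I would run it as written. Labelling becomes a concern when a release time course includes the CAF-1 mutant cac1Δ. There, a dose that suits wild type may trigger the checkpoint and badly disrupt replication, so you would first compare S phase with and without EdU in both strains.

Your cells are all wild type, and you are sampling their first S phase at 50 μM. Under those conditions, EdU gives maturation timing that agrees with isotope labelling. Switching to isotopes would sacrifice about two thirds of your enrichment, along with the youngest chromatin, which you need in order to see fast maturation.

Fix your six samples with formaldehyde, digest with MNase and save some of each digest as a total chromatin reference. Click biotin onto the labelled DNA in the remainder, capture it on streptavidin and sequence both fractions. For each gene set, plot how quickly the nascent profile approaches the total profile, comparing genes that replicate at similar times. Go ahead with EdU and book the run.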